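## Orientation and expression both matter

When you install a mitochondrial point mutation with a TALE-based cytosine editor (DdCBE) split at G1333, the deaminase halves are not interchangeable. A roughly central target cytosine edits better with the C-terminal half on the TALE that binds the **opposite** strand. The reverse arrangement edits less, so assigning the halves arbitrarily can make a good site look poor.

Standard strong expression from two plasmids also scatters edits across the mitochondrial genome, at several to about fifteen times background. Sequencing only the target misses them, and more active pairs tend to make more. Both effects occur in mouse 3T3 cells.

## Put G1333-C opposite the target cytosine

Find the strand carrying the cytosine. Converting tryptophan to a stop edits the noncoding strand, whereas converting glutamine edits the coding strand.

- For a heavy-strand cytosine, put G1333-C on the light-strand TALE and G1333-N on its partner.
- For a light-strand cytosine, put G1333-C on the heavy-strand TALE and G1333-N on its partner.

A possible explanation for this preference is the way the reassembled enzyme faces the helix. A workable design centres the target in a spacer of 14–20 base pairs.

## Lower expression to cut stray edits

High editor expression drives much of the off-target editing. Insert the 3′K19 hammerhead ribozyme between the editor's stop codon and polyadenylation signal, join the monomers with T2A, or do both. In transient transfections, either change brings mean off-target editing to about 1.5 times background or less. Together they bring it to background. The price is a two- to threefold fall in on-target editing.

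Stably expressing a T2A-linked editor for four weeks or more is a workable way to recover high editing. T2A alone then approaches homoplasmy, usually with off-targets near background, though they can stay raised for a particular editor. T2A plus the ribozyme keeps off-targets minimal and usually exceeds 80% editing, though an editor can fall short.

## Choosing your editor pair

In other cell types or species, or with other delivery methods, these designs are the first thing to try, but need checking. Do not assume the orientation rule covers the G1397 split, zinc-finger editors or cytosines near the spacer's edge.

Transfect one TALE pair in both orientations, sequence the target after a week and keep the better one. Then compare its standard and reduced-expression versions with untreated cells by sequencing the whole mitochondrial genome, examining individual sites because an average can hide them. Adopt the reduced-expression version if both mean and worst-site off-target editing fall, and if target editing is too low, stably express a T2A-linked version and resequence.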